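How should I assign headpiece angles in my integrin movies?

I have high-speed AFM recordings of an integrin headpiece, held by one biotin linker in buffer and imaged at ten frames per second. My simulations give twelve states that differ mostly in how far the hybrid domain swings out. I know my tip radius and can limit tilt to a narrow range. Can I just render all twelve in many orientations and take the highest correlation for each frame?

Best answer: That can choose the wrong state despite both precautions. Your headpiece wobbles on its linker from one scan line to the next, and correlation rewards whichever template best accommodates the frayed silhouette, often overlooking the hybrid domain.

Build that wobble into synthetic frames by independently perturbing position, tilt and rotation for every row, until they look at least as frayed as yours. Use them to train a state classifier with a denoiser that targets the undistorted versions. Classify your recordings, and afterward orient only the winning structure against each denoised image.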